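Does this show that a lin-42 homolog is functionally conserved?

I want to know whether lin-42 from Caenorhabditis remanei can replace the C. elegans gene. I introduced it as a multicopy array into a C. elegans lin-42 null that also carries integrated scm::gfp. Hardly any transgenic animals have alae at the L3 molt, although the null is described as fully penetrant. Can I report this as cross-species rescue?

Not yet, because your recipient strain would probably look like that without the homolog. By itself, scm::gfp takes precocious alae in lin-42 nulls from nearly universal to rare. The penetrance of an unmarked null therefore cannot be your baseline.

First score the recipient beside a reporter-free null. Hatch both onto ample food, match their stages, and examine at least 20 each under DIC. Tally absent, partial and complete alae, then run Fisher's exact test on the any-alae and complete-alae fractions. If the recipient already lacks alae, it leaves you almost nothing to rescue.

Next, repeat the rescue in the null without scm::gfp, comparing animals that carry your array with siblings that lack it. A promoter-only array with the same co-injection marker is a sensible control, especially if rescue is weak. Extra promoter copies might soak up a factor needed for early alae, although that explanation is untested.

If the homolog removes early alae in the unmarked background and the control array does not, you have evidence that it rescues this phenotype.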